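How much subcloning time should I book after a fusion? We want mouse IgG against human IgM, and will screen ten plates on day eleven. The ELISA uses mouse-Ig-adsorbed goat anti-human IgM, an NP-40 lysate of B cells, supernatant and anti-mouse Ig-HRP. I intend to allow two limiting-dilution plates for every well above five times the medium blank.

Best answer: Your workload hangs on a count from an assay whose capture reagent is aimed at the counterpart of a molecule that many samples contain. Where that molecule gets caught and the detector recognises it, the count includes everyone who makes it. A higher cutoff won't help, since these signals can be as strong as real ones.

In your case, every IgM-secreting well could claim two cloning plates while the medium blank stays spotless. Adsorption on mouse Ig doesn't guarantee that anti-human IgM will leave mouse IgM alone. The likely explanation is that the adsorbent offers mainly IgG and too little μ chain. How much this matters depends on your lot.

Base the booking on a count that excludes IgM. On day eleven, split each supernatant between your present assay and one using protein G-HRP, which binds neither species' IgM. Buy F(ab')2 capture antibody for that second assay now, because an intact goat coat would light up throughout. Reserve day twelve for isotyping and for retests with the lysate omitted. Then allow two plates for each lysate-dependent double positive, plus two for any lysate-dependent IgG that only the more sensitive anti-mouse conjugate picked up.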